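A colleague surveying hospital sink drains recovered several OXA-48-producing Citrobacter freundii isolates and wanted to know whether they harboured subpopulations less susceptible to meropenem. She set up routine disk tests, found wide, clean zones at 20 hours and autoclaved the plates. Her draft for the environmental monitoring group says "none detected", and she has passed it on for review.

Most people would read these plates once, overnight, as she did. However, survivors in such producers may become visible only later, so her results are undetermined. She should repeat the tests, photograph at 18–20 hours and reincubate until hour 40. A susceptible control and a meropenem–avibactam disk should run equally long, because clear zones there argue against simple drug decay. Discrete Citrobacter colonies within the meropenem zone at either reading count as positive, while a negative requires a clear zone at 40 hours. Evidence for this timing is thin, so positives deserve population analysis profiling.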